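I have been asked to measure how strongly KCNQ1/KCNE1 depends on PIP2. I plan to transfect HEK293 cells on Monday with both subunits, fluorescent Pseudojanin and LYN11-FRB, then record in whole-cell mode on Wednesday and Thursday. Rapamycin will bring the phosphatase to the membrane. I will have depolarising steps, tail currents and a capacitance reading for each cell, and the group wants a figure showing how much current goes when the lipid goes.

My instinct is to divide each cell's current after rapamycin by its current before. But Pseudojanin with its anchor almost abolishes this current in HEK293 cells without any rapamycin. I could end up plotting the response of a small remnant, with most of the effect missing from the figure. Results differ between labs, so I need to measure that starting loss here.

First, I will prepare three groups of channel-expressing cells: active enzyme plus anchor, catalytically dead enzyme plus anchor, and neither construct. The active and dead groups get equal DNA doses and expression times, so both must be recorded on both days. Simply omitting the anchor would be a poor control, since the enzyme alone costs about half the current.

Second, I will pick cells by fluorescence and keep them however little current they have. This is where I could most easily go wrong, because hunting for a good current would remove the most affected cells.

Third, I will record two minutes after break-in, with no rapamycin present.

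Fourth, I will divide end-of-pulse and tail currents by capacitance and compare the groups in pA/pF.

The loss needs the 5-phosphatase activity, which is why the dead enzyme is the right reference. It might reflect a slight PIP2 drop acting on a very sensitive channel, or larger changes over days of expression. My recordings won't settle that.

If too little current remains, I can try less DNA or briefer expression. Neither is a proven fix, so I would repeat the comparison afterwards.

If active and dead baselines match, I will add rapamycin and compare after/before ratios with time-matched dead controls. If the active baseline is lower, that loss goes in the first panel, and I will label the rapamycin response as applying only to the surviving current.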